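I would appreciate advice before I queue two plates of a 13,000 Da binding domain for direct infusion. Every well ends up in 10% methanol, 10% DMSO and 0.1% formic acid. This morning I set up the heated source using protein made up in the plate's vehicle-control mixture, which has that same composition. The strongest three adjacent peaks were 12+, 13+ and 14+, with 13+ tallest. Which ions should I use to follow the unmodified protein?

The usual approach is to take the strongest charge states from the tuning spectrum, and its flaw is that they may move if the samples contain an additive that the tuning solution lacked. In heated electrospray, roughly 5–15% DMSO can lower the charge of even an acid-unfolded protein, by about two or three charges near 15%.

Your tuning solution already contained the same 10% DMSO as your wells. Whatever the DMSO does is therefore included in this morning's spectrum, and applying a further correction would move you off the best peaks.

Go ahead with 12+, 13+ and 14+. Using m/z = M/z + 1.007, centre the windows at 1084.3, 1001.0 and 929.6, and sum their intensities for each well. Keep the source settings and solvent composition fixed across both plates.

Reports on the size and direction of DMSO's effect are mixed, which makes your own matched measurement the best guide. As a routine check, record a full spectrum of a vehicle well on each plate and confirm that those three states still give the largest sum.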